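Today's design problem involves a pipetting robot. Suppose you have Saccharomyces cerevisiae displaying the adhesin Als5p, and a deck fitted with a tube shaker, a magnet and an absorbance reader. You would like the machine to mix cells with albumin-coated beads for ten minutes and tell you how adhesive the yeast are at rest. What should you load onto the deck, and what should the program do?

Most of you would load a nicely washed suspension. You would spin the culture, resuspend it gently and assume that, with no vortexing, the cells were still at rest. But in this yeast, that treatment raises initial adhesion and aggregation about 1.7-fold. It happens even when the cells go back into the very same medium. Your robot would measure an elevated value with excellent precision.

Why the rise? Shear may cluster the adhesins into stronger patches, or the pellet may leave clumps that ride on the beads together. You don't have to choose between those ideas, because leaving out the spin avoids both.

The decisive step therefore comes when you make the medium. Buffer it, so that the cells can stay in it for the assay. Use selective synthetic medium with the supplements your strain needs, 2% galactose to induce expression, and 50 mM MOPS at pH 5.5. Grow at least two cultures to an OD of 1.0 or more.

Now for the program. First, slowly dispense three 1 ml aliquots per culture, with any vigorous mixing routine switched off. Second, add one magnetic bead coated with denatured BSA for every ten cells. Third, shake for 10 minutes at 170 rpm and 24°C, and hold those settings constant between runs. Fourth, engage the magnet, draw off the liquid and wash once with 500 µl of TE buffer to clear unbound cells. Fifth, add 300 µl of 1 M NaOH and shake gently for 20 minutes to free the bound ones. Finally, pull the beads aside and read the OD600 of 200 µl.

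Notice that the magnet performs every separation you need. So carry the buffered cultures from the incubator directly to the deck, and start the run.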